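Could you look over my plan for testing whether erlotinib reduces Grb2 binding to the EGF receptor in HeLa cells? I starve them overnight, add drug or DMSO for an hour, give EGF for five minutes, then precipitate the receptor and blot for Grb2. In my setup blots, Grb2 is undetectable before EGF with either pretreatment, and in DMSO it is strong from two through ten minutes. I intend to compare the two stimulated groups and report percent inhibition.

The usual approach is to compare drug with vehicle after stimulation, and its weakness is that it cannot tell you where binding started. That matters when a stimulus takes apart an existing complex. Calmodulin leaves KSR1 soon after EGF, for example, and CGS9343B stops it leaving without affecting the resting level, at least in fibroblasts overexpressing the scaffold. The antagonist therefore leaves more complex than vehicle, and the difference can persist through precipitation.

Your setup blots settle this. There is no detectable resting complex with either pretreatment, and EGF builds the one you measure. There is no release for erlotinib to block, so go ahead with your comparison.

1. Keep the five-minute harvest, which lies within your window of strong binding. Match the DMSO concentration between dishes.
2. Lyse on ice in the buffer that already works, including protease and phosphatase inhibitors. Grb2 recruitment depends on phosphotyrosine, which you need to preserve.
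3. Precipitate from equal amounts of protein, wash all samples identically, and include a control IgG for background.
4. Blot for Grb2 and receptor within the linear range. Subtract background and calculate R as Grb2 divided by precipitated receptor.
5. Calculate percent inhibition as 100 × (1 − R(drug)/R(DMSO)). Do this in at least three independent experiments, and report the individual values with their mean and spread.
6. Check the inputs for equal Grb2 and receptor abundance, confirm that the cells remain healthy, and blot for receptor phosphorylation to verify that erlotinib worked.

A lower ratio can be read in the ordinary way, as reduced EGF-driven recruitment of Grb2. Because erlotinib inhibits the receptor kinase, the expected explanation is a loss of phosphorylated docking sites.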